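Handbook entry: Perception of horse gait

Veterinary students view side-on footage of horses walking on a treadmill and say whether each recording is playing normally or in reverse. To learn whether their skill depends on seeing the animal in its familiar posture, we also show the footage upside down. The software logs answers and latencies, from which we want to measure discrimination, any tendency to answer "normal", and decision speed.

1. Keep upright and upside-down horses in separate runs, with a pause between, and reverse the run order for half the students. An inverted horse already looks abnormal. In a fully mixed sequence, that impression may seep into the answer, and repeated reorienting may cost time, imitating effects on gait perception.
2. Fill both runs with the same footage, half of it reversed, in random order. Content is then matched and direction cannot be anticipated.
3. Prompt for answers only when playback finishes, so that everyone sees equally many strides.
4. Score each student's runs separately, because accuracy alone hides bias. Take H and F as the rates of "normal" answers to normal and reversed footage, and z as the normal quantile function. Then d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2.
5. Compare d′, c and log latency by orientation and run order to expose carryover. Also test c against zero, since students may favor "normal" throughout.

This precaution rests on limited evidence from talking faces and is untested for horses. You can verify it by randomizing students to mixed or separated runs of equal length and testing whether the orientation effect differs.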